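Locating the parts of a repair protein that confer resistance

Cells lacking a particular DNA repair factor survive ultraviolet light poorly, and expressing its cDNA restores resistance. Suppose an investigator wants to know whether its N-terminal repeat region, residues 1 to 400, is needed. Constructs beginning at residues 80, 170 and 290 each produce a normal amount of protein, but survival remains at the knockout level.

These results show that three truncations are inactive. They leave the need for the repeats undecided, because activity does not always fall steadily as more sequence is removed. An incomplete repeat stack can misfold or obstruct its neighbors while accumulating normally. All three proteins contain such a stack, and eliminating it may restore function.

The informative experiment is therefore to express the remainder by itself. Locate the end of the repeats from a structural model and start constructs at several positions just beyond it, such as 405, 415 and 430. Test the repeats alone in parallel. Choose an ultraviolet dose at which slight protection is distinguishable from the knockout, express rescue relative to wild type, and graph it against the starting residue. Verify any upturn in independently derived lines.

Even modest rescue shows that the repeats are not absolutely required in this assay. Recovery is not guaranteed, however. If every complete deletion fails while retaining normal abundance and partner binding, a requirement is likely, and conserved positions can be probed by alanine substitution in the intact protein.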